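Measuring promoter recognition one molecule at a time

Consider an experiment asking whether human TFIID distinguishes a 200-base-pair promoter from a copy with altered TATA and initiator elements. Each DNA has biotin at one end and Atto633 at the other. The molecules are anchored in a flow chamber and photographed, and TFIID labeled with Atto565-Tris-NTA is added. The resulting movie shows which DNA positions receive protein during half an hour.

A signal at a DNA position need not mean that protein has bound DNA. Atto633 can reportedly attract Atto565-Tris-NTA, inflating counts on both templates and making them seem more alike. Background measured between molecules cannot reveal this. Nor is bleaching a reliable cure, because the darkened dye stays attached.

The solution is to detach the dye between mapping and binding. Design the fluorescent primer with an NdeI site about six bases from its 5′ end, ensuring that neither template has another. Map the templates sequentially in one field, using weak illumination and reference beads. Digest in the dark without moving the stage; with enough enzyme and time, expect nearly all spots to vanish. Rinse, image again, correct drift, and disregard any survivors. Finally, begin recording, add TFIID, and count arrivals at the stored coordinates.

Two controls complete the experiment. Staining a spare digested chamber verifies that DNA remains anchored. Testing cut and uncut mutant DNA with labeled protein and with label alone shows whether digestion is needed, since the evidence is limited to a qualitative observation of one dye pair. Weak discrimination that persists after removal may be real.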